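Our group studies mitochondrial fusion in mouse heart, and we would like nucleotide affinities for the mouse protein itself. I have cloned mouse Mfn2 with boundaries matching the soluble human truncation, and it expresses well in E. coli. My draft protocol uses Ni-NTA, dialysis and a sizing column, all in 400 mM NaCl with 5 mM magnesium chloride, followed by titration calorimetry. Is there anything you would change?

I would change the early buffers. Human MFN2 lets go of GDP slowly and stays paired after hydrolysis, so conditions like yours yield mostly dimers containing host nucleotide. If the mouse protein does likewise, your titrant will meet sites that are already taken.

The evidence covers only a human construct and its point mutants, so test a small batch of yours. Denature it and look for GDP and GTP by ion-pair reversed-phase HPLC at 254 nm.

If either appears, take magnesium out of every buffer before the sizing column. Use 1 M NaCl from lysis through nickel elution, then dialyze overnight in 800 mM NaCl, all cold and at pH 7.5. Magnesium generally secures bound nucleotide, while salt may loosen the dimer. Make both changes, since their individual effects are unknown. Run the sizing column in 20 mM HEPES, 150 mM KCl and 5 mM MgCl₂.

Before titrating, repeat the HPLC and check that the emptied protein remains a stable monomer. Trust HPLC for occupancy, because even empty protein can fit to a stoichiometry below one.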